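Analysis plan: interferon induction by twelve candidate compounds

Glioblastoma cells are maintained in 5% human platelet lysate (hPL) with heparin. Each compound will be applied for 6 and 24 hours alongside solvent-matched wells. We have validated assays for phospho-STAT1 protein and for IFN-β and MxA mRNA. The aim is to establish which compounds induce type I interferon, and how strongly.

A quick comparison with vehicle could label real inducers inactive, because hPL can itself activate IRF3, IFN-β and MxA, leaving the controls already stimulated. Fold change is 1 + S/B for added signal S and baseline B, so quadrupling B turns a ninefold response into a threefold one. Signalling can persist at 2.5% hPL.

We will therefore move cells into heparin-free 10% fetal bovine serum (FBS) for two or three passages, extending this if necessary. Unstimulated FBS, FBS plus heparin and hPL cultures will be compared at equal density at both timepoints, in three independent replicates. We will blot phospho-STAT1, total STAT1 and a loading control. IFN-β and MxA will be expressed as 2^(−ΔΔCt) against the FBS vehicle, since separate calibrators would erase the shift.

Screening will begin, in one FBS lot, once the baseline is low and stable, added interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. Evidence for the hPL effect is narrow, so equally low baselines and similar responses in both media would justify retaining hPL.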